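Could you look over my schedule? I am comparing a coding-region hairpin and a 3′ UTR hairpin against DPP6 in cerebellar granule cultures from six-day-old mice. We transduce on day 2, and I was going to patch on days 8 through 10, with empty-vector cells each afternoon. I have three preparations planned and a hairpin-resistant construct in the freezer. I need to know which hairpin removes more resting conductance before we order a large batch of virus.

Move your recordings to days 14–18 after plating. On your proposed days the neurons will still be changing electrically, and the effect of losing DPP6 is much greater after they settle at about two weeks. You could end up rejecting two good hairpins. Your afternoon controls will cancel drift, but no control or capacitance correction can bring back a difference that has not yet appeared.

First, work backwards from the new dates. Set up feeding and plate spare coverslips so that healthy cells last through day 18. If you run short, add a fourth preparation and keep the dates.

Second, if you have not characterised this culture protocol, use one preparation to sample control and knockdown cells at roughly days 10, 14 and 18. This is worthwhile because the timing advice is one laboratory's qualitative experience. Longer hairpin exposure may explain part of it, and nobody should assume that the ranking itself changes with age. Fix your window afterwards, requiring vigorous repetitive firing in controls, with sodium channel blockers omitted, and level resting potential and input resistance from day to day.

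Third, rotate through all three vectors in each session. Use small steps around rest to get G = ΔI/ΔV, and note each cell's capacitance, resting potential and threshold current.

Fourth, look for depolarisation and increased input resistance at the same capacitance, with threshold current falling to a small fraction of control. Both hairpins may bottom out together, perhaps around 1 nS. Estimate that floor yourself, and accept that a tie can mean both work.

Finally, subtract the knockdown current from the control current. The difference should be outwardly rectifying and reverse close to the potassium equilibrium potential. Knockdown cells should lose their conductance response to zinc, muscarine or pH 6.0. Do not score acid by firing threshold, since it blocks sodium channels too. Then confirm that your resistant construct restores resting properties before placing the order.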